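# Peroxide dosing for split-luciferase PAR sensors

When validating a live-cell poly(ADP-ribose) (PAR) sensor made of luciferase fragments fused to RNF146 WWE domains, keep hydrogen peroxide low. In U2OS cells treated for 30 minutes, luminescence rises over about 12.5–50 µM and is suppressed above that. A conventional positive control of several hundred micromolar overshoots this window severalfold and can understate the sensor's response.

The low-dose rise depends on WWE binding PAR. The suppression might reflect oxidative interference with the luciferase readout, but this has not been shown. Lowering the dose works whatever the cause.

A workable design expresses both fragments from one T2A vector, each with WWE at its N-terminus. This orientation is brighter, though C-terminal WWE fusions are more sensitive. Make a matched control line with the nonbinding R163A mutation in the WWE fused to the N-terminal luciferase fragment. A sensor rise with a flat mutant indicates PAR. A similar fall in both should not be scored as reduced PAR. The mutant can reveal PAR-independent dimming by test compounds, though whether it reveals peroxide suppression is not established.

Seed 5,000–20,000 cells per well in 96-well plates, in DMEM with 10% heat-inactivated fetal bovine serum. After 24 hours, treat for 30 minutes, switch to medium containing 150 µg/mL D-luciferin, wait four minutes, and read. For each line, divide treated by vehicle luminescence.

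To find your window, treat both lines with vehicle, twofold peroxide steps spanning 3–400 µM, and separately 500 µM methyl methanesulfonate (MMS).

- If the sensor peaks and falls, dose below the peak.
- If it never falls, use your rising range.
- If only MMS works, use MMS.
- If nothing responds, inhibit the PAR-degrading enzyme PARG and verify both fragments' expression.

The 50 µM ceiling is known only for this D-luciferin reporter in U2OS cells at 30 minutes. It is not established for other cell lines, luciferases or exposure times. Sensitivity also varies: expect PEO1 cells to need about 25 µM peroxide, and C4-2 cells to respond to 500 µM MMS but not clearly to peroxide. Conventional dosing remains appropriate for the fluorescent WWE probe LivePAR, which reports PAR at 250 µM peroxide.

If you cannot titrate, start the luciferase sensor at 25–50 µM peroxide for 30 minutes, and use 500 µM MMS if that gives no response.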